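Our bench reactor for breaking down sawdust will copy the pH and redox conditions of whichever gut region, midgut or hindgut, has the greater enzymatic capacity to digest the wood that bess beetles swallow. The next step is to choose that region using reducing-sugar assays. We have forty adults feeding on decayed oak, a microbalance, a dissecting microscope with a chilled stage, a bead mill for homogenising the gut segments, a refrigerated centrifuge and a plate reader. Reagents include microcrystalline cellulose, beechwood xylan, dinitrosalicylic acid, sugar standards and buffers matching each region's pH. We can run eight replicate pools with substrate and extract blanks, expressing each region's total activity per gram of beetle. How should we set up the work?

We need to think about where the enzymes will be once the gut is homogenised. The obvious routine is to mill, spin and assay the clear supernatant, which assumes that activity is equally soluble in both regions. It also assumes that everything released by milling had access to the food beforehand. Is that true of both regions? Wood stays in the lumen, usually enclosed in the midgut by a peritrophic membrane, so enzymes inside or attached to wall cells probably never reach it. A region with enzyme-rich tissue could therefore win while having less capacity to attack wood. Only measurement will show how much this matters here, but expressing totals per gram of beetle cannot remove the bias.

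So we will separate before we grind. Using eight pools of five weighed beetles, we will slit each midgut and hindgut in its own chilled buffer, open any membrane, and collect the fluid and all particles without scraping the wall. Each fraction gets milled and assayed separately with both substrates and the planned blanks, keeping the solids in so that wood-bound enzymes count. We will compare total luminal rates per gram of beetle within pools and model the reactor on the higher region, listing the walls separately.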